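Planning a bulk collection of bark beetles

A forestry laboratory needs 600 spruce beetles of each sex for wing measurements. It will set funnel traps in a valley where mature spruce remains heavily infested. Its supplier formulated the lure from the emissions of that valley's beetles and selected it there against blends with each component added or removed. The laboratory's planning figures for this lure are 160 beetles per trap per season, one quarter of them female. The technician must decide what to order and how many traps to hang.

A commercial lure can catch poorly when its recipe differs from the pheromone of the population being trapped. Bark beetle pheromones vary geographically, and a regional label does not guarantee a match. Where the match is unknown, one builds blends from local emissions and tests leaving out even the best-known component. Here, however, the product was derived from the very population to be collected, and its components have already been checked there. The technician should order the usual lure and plan an ordinary collection.

First, calculate the yield of the scarcer sex. Each trap should supply 160 × 0.25 = 40 females in a season.

Second, divide the target by that yield. The laboratory needs 600 / 40 = 15 traps, which should also supply about 1,800 males. Dividing the combined target of 1,200 by the total catch per trap would leave it short of females.

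Third, allow for damaged wings, spilled cups and a weaker flight. Twenty traps would give an expected 800 females. Order enough dispensers to replace them at the supplier's stated interval.

Fourth, hang the traps before flight begins, at least 15 m apart in visibly infested mature stands. Bait them all alike, empty them weekly, and label each collection with its trap and date.

Fifth, identify and sex the specimens before measuring them. Related beetles can enter the same traps and would distort the wing data. Record predators as well, so that the laboratory knows how many it is removing.

Finally, compare the running total of usable females with the target while the flight is still under way. Add traps if the total is falling behind, and take them down once both quotas are met. A new blend comparison would spend traps on a question that is already settled for this valley.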